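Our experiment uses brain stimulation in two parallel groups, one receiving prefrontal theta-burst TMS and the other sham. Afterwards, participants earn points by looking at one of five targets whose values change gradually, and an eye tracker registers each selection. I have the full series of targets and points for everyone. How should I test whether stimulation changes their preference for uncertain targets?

Control for the entire selection history. Habitual returns to recent targets mimic uncertainty avoidance, so with only a last-target bonus, weakened habits can mask reduced exploration.

Starting from zero, update every target after each selection: H ← H + α(selected − H), with selected coded 1 or 0. Fit P ∝ exp[β(μ + φU + ρH)], where μ is Kalman-estimated value and U provisionally counts distinct alternatives selected since that target's last selection.

Estimate hierarchical group differences in both ρ and logit α, plus β and φ, your exploration measure. Evidence for masking is limited, so also report results with α = 1.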